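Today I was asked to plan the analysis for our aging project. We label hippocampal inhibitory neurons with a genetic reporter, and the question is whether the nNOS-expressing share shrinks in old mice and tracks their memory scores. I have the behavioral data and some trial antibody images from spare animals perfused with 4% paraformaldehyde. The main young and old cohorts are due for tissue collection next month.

Both comparisons depend on what an unstained cell means. After 4% paraformaldehyde, perhaps half of the detectable nNOS somata can look empty. If old neurons merely contain less enzyme, I could mistake their dimming for a shrinking population, even with identical processing.

So I'll collect both cohorts with brief fixation in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. The 4% perfusion has to go, because just cutting the post-fix isn't a dependable remedy.

Neither the timing nor the benefit is settled for our cells. Using spare mice, I'll immerse blocks at 4°C for one, two or four hours, stain them beside 4% tissue, and pick the earliest time that preserves anatomy and reporter throughout.

I'll also match recent stimulation across ages. Pyramidal dendrites will carry real signal, so I need thin optical sections to tell whose nNOS I'm seeing. Each mouse gets 100 × double-labeled somata / reporter somata, with process-only staining logged separately because that ratio misses it. Only then will I relate these minimum estimates to age and memory.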